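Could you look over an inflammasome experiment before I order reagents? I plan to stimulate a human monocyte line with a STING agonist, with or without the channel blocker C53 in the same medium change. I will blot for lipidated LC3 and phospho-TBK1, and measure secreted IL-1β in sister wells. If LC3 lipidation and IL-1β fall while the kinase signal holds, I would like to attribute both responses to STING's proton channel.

I would split that medium change in two. In human fibroblasts and U2OS cells, C53 given with the agonist stops STING from getting to the Golgi, yet phospho-TBK1 can remain. Most LC3 puncta form on vesicles beyond the Golgi, so stranded STING could produce your hoped-for blot. Labs disagree about this block, but I suspect your monocytes will show it too.

Run a pilot with agonist only, C53 only, both together, and agonist followed by C53. Stain STING and GM130 at intervals over two hours. Use the agonist-only series to place the later addition after Golgi arrival and before lipidation develops. My first try would be 30 minutes after cGAMP or 60 after diABZI, borrowing the U2OS timings. Blot at two hours.

If STING enters and exits the Golgi and lipidation still disappears, my bet would be on blocked proton flow over a drug-induced change in the protein's shape. Collect your IL-1β samples only on a schedule that passes this imaging check.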